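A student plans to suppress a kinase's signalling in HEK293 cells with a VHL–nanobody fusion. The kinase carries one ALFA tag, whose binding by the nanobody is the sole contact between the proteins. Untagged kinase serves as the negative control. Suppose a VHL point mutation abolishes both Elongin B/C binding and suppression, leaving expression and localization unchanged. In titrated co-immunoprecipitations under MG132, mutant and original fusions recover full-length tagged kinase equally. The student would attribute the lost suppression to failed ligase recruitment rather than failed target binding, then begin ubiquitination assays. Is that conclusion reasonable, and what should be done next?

The co-immunoprecipitation registers how much full-length tagged kinase stays with each fusion through lysis and washing. The student wants that to mean that the mutant still engages its target in cells, leaving ligase recruitment as the step that failed. What has to hold between the two?

First, equal recovery must reflect comparable binding. A single saturating condition could hide a weaker interaction, but these pull-downs were titrated. The original fusion could also destroy the kinase it binds and so distort the comparison, but MG132 limits that loss. Because the recovered kinase is full length, a clipped tag is not supplying the signal.

Second, binding in a lysate must speak for binding in the cell. Could the proteins have met only after lysis? That would be a serious risk if the mutant were mislocalized or scarce, but its localization and expression are unchanged. The only contact is also between the nanobody and one ALFA tag, and the mutation alters neither. There is no second interface with VHL whose loss the tag interaction could conceal.

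Third, the mutation must actually disrupt recruitment. Loss of Elongin B/C binding is given, and VHL depends on those adaptors to assemble into the Cullin 2 ligase. The mutation might disturb the VHL fold more broadly, but with target binding, abundance and location preserved, the relevant consequence would still be failure to bring in the ligase.

Might the nanobody suppress signalling simply by obstructing the kinase? The mutant binds equally well and does not suppress, so occupancy alone is insufficient. The untagged kinase, meanwhile, controls for effects of the fusion that do not depend on the tag.

What remains unshown is that the recruited ligase ubiquitinates the kinase and that this leads to degradation. The student has not yet claimed either, and the proposed experiment addresses the first directly. Another binding assay would be unlikely to change that choice.

The attribution to failed ligase recruitment is reasonable. The student should proceed to the ubiquitination assays with the original fusion, the mutant and the untagged control already in hand.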